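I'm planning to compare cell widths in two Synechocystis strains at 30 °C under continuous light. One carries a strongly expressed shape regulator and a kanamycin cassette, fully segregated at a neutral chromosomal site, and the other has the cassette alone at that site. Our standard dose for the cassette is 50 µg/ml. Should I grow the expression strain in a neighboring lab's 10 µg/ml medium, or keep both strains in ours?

Pairing full-strength selection with a potentially harmful gene can be risky. If the gene and the resistance marker are on a replicating plasmid, more drug probably enriches cells with more copies, raising the protein to lethal levels. That is the likely reason why Fremyella diplosiphon overexpressing BolA from a plasmid lasts only at about 3.5 µg/ml kanamycin, although its empty-vector counterpart tolerates 50.

This explanation needs a construct whose copy number can rise independently of the chromosome. Yours is integrated and fully segregated, so every chromosome already carries it, and there are no plasmid-rich cells for kanamycin to favor. The weaker medium would offer no relief from the protein, and would add a second difference between your strains. Keep both in your standard medium at 50 µg/ml, and measure widths at matched culture densities.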